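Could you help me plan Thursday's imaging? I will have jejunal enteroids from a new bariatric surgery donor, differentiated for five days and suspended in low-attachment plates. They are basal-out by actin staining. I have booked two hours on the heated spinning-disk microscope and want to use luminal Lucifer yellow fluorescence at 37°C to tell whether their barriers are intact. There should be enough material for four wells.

Build the session around whether the lumens keep their dye. Intact enteroids of this kind accumulate Lucifer yellow, so calling every bright one leaky would overstate damage. This isn't established across donors, and labs disagree in their findings, so Thursday should also test your line.

Load three wells with 100 µM dye in DMEM F12 for 30 minutes at 37°C, shaking gently. Give them three washes in dye-free, calcium-containing medium and record the bright fraction. Skip small, round, thin-walled enteroids, which reportedly lack a proper barrier. Measure bright lumens against adjacent background at 30, 60 and 90 minutes from dye addition, keeping them warm. Give one washed well 2 mM EDTA for 30 minutes.

Steady untreated signal that falls with EDTA indicates a working barrier in those enteroids, though mild damage could be missed. Untreated fading suggests leakage or bleaching.

If many are dark, image the fourth well in dye before and after EDTA. Use exclusion if they fill only afterward, and use retention if your line holds dye until EDTA releases it.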